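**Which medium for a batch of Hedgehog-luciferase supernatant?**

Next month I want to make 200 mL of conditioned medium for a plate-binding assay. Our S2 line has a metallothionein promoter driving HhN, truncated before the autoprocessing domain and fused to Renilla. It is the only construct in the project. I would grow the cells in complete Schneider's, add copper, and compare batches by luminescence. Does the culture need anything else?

Grow and induce the cells in ordinary complete Schneider's, just as you propose.

The medium does need attention when S2 cells overexpress a full-length Hedgehog-luciferase fusion. That protein has to cleave itself in a reaction that uses cholesterol, and the supply in a standard culture holds the reaction back. People making it should add cholesterol concentrate throughout expression, because they get more cleavage and more protein in the supernatant. Any HhN cultures they compare with it should receive the same dose.

Your construct stops before the autoprocessing domain, so it never carries out that reaction. Adding concentrate does not increase secretion of truncated HhN fusions, and you have no full-length culture whose medium you need to match.

Expand the line, transfer it to fresh medium, and induce. A reasonable schedule is 36 hours with 100 µM copper sulfate. Spin out the cells, read equal volumes from each batch against a medium blank, and dilute the batches to matching activity for your binding assay.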